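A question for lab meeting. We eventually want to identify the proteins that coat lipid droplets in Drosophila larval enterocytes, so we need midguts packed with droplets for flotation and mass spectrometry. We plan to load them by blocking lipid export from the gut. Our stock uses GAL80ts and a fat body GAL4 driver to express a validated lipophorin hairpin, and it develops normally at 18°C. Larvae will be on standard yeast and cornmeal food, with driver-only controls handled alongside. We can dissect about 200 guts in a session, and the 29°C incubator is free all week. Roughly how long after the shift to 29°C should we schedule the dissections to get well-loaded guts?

The hairpin acts in the fat body, but the droplets have to form in the gut, so several delays lie between the shift and the harvest. GAL80ts should release the driver within hours, and the transcript should fall during the first day. That only stops new lipophorin from being made.

The particles already in the haemolymph matter more. Lipophorin is a reusable shuttle that unloads at tissues and returns for more, so export can continue after synthesis stops. The pool has to shrink through turnover and dilution as the larva grows, and only then will enterocytes retain much lipid. I do not know its lifetime in this stock, but I would expect one day to give modest loading, with a strong effect building over the second and third days.

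That wait has to fit within larval life. At 29°C, controls will approach wandering roughly three days after hatching. Larvae shifted as third instars would carry a large lipophorin pool and could stop feeding before it ran down. An early shift avoids both difficulties. It may slow growth and give smaller guts, but the embryo will have developed normally, and residual lipophorin should support some further growth.

The food does not worry me, because enterocytes can make fat from carbohydrate as well as absorb it from yeast. Leaky knockdown at 18°C seems minor given the normal development, and the driver-only larvae cover the effect of temperature. Two hundred guts is a reasonable first flotation, and frozen droplet fractions can be pooled if protein is scarce.

I would shift newly hatched larvae from a timed collection and schedule dissections about three days later, at 66 to 72 hours, taking only animals that are still feeding. The one check is to stain a few knockdown and control guts for neutral lipid the day before, confirming that loading is under way. I am fairly confident that this takes days, and only moderately sure that the third day is the best one.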